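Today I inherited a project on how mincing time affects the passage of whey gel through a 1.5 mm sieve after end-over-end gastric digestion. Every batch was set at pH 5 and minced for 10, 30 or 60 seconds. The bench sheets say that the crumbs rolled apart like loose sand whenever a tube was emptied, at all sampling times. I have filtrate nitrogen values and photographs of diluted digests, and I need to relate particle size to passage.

Can I trust the diluted pictures? They mislead when a sticky mince, such as pH 3 whey gel, forms clumps that outlast tumbling and lodge on the sieve. In that case I would need to photograph the digest undisturbed first. These are pH 5 crumbs, though, and they stayed loose throughout, so dilution had no clumps to break. The sieve met the same individual particles that the camera did.

I will use the existing images, calculate each diameter as 2√(area/π), and plot the share of area above 1.5 mm against nitrogen passage for each mincing time.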